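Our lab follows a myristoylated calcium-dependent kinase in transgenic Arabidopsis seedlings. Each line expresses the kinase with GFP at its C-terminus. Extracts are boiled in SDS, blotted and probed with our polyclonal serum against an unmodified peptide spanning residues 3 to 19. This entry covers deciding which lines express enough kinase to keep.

1. **Probe for GFP before discarding any line.** The peptide serum may barely detect myristoylated kinase, even though the protein is denatured and the immunogen omits Gly2. A good line could look blank.
2. **Prepare wild-type and Gly2-to-alanine standards.** Such masking is known from just one antiserum, so ours needs its own test. Confirm full myristoylation by intact mass, where it adds 210 Da.
3. **Blot dilutions of both with each antibody.** Strong GFP signal beside weak serum signal excludes poor loading or transfer.
4. **Mutate any nearby palmitoylated cysteines, alone and together with Gly2.** Losing myristate usually removes palmitate too, which confuses their effects.
5. **Divide serum signal by GFP signal within the linear range.** Divide the modified standard's ratio by the unmodified standard's to obtain r, its relative detectability.
6. **Rank lines by GFP unless r is near one.** When r approaches zero, the serum ranks them only by how much kinase escaped myristoylation.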